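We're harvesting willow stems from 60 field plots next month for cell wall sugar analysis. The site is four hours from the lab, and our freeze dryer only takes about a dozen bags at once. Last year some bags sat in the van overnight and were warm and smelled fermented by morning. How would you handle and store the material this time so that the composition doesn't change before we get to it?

I'd freeze the samples on dry ice at the plot and keep them frozen until there's room in the dryer. That stops both respiration and fermentation, and the queue no longer matters.

1. Sample the same stem position in every plot, and decide now whether to keep the bark, since its composition differs and peeling is easiest fresh.
2. Cut a representative 50 to 100 g into 2 cm pieces, seal in labelled freezer bags and bury in dry ice within about 15 minutes.
3. Allow roughly 30 to 40 kg of dry ice for a day's harvest, and more for an overnight stop. Carry it in vented coolers, in a ventilated space separate from the driver, because carbon dioxide builds up dangerously.
4. Unload that evening into a freezer at −20 °C or colder, where samples will keep for months.
5. Freeze-dry to constant weight in five runs, loading bags frozen and open. Spread treatments across runs so batch effects can't mimic treatment effects.
6. Store airtight with desiccant, then mill and remove extractives and starch before hydrolysis.

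Without dry ice, plenty of wet ice and freezing that night is adequate for wall sugars. If freezer space is short, dry thin layers in a forced-air oven at 40 to 45 °C on arrival. Both can alter soluble sugars and starch, so treat every plot alike.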